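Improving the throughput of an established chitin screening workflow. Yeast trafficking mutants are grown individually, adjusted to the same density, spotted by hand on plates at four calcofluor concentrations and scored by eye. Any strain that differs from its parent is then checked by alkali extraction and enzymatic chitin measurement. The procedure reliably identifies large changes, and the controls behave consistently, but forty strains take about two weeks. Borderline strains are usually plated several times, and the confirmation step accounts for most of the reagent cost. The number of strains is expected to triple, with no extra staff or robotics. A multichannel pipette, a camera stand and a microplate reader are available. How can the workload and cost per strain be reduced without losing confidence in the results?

I would move to a 96-well format and reserve chitin assays for reproducible hits.

1. Grow 200 µL cultures to saturation and dilute uniformly, adjusting only outliers using the reader.
2. Spot 3 µL of three tenfold dilutions by multichannel onto well-dried plates, with controls on each.
3. Use your two most informative concentrations plus a dye-free plate. If you are scoring restored chitin in a resistant parent on YPD, pilot synthetic complete medium buffered to pH 7 with 50 µg/mL dye. It may resolve borderline strains without high doses, which can give false positives.
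4. Photograph under fixed conditions and measure spots in ImageJ, normalizing to dye-free growth and the parent.
5. Run two independent cultures upfront, set cutoffs from control variation, and allow borderline strains one repeat.
6. Batch the confirmations and scale the enzymatic assay down to microplates, checking linearity with standards.

Before switching, rerun forty previously scored strains blind, including borderline ones. Afterward, keep assaying a few negatives to catch missed hits.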